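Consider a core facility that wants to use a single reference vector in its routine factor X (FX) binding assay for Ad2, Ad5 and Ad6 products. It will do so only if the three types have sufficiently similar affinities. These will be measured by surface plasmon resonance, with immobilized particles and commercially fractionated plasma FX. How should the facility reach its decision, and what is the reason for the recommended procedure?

The decision requires affinities that reflect the vectors themselves. Plasma FX can disturb the measurement on certain adenovirus types, so even a shared reagent might create or conceal a difference.

The cause is poorly established. Such FX can contain trace protease activity attributed to factor Xa, and cleavage by Xa is one explanation. A different protease, or aggregated or degraded FX, could also account for the interference, which has received only passing mention.

The facility should expose one portion to 125 µM GGACK, an irreversible Xa inhibitor, for 30 minutes on ice, and mock-treat another. Each is dialyzed separately at 4°C, quantified at 280 nm and injected repeatedly onto fresh surfaces of every type. The control matters because the inhibitor's usefulness and its influence on FX binding are both undetermined.

Stable, concordant curves allow the affinities to be compared. Stable, discordant curves postpone the decision, as treatment may have removed an artifact or altered FX. Failure of both portions calls for examining residual protease, aggregation and the surface. When only treated FX succeeds, the facility should choose its reference from treated measurements of all three types.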